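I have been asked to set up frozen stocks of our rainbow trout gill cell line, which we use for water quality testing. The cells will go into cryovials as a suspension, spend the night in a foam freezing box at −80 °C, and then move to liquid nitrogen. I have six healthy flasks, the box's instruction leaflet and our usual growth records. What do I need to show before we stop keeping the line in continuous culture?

The natural first move is to freeze a vial, thaw it and count live cells the next morning. But injured cells can pass that count, then secrete less, stop dividing and die days later. Nor can I rely on the leaflet, since boxes sold as 1 °C/min can differ about threefold in cooling time.

So I will start with a logging probe rated for −80 °C in a vial holding our usual volume of freezing medium, with the other slots loaded and the lid sealed around the wire. Over about four runs, I will divide 30 °C by the minutes taken from −10 to −40 °C. If that is well above 1 °C/min, I will add insulation and measure again. Then I will fix the load, starting temperature and shelf.

Next comes a pilot freeze, with dead fraction and total cells compared against unfrozen cultures at 24 and 96 hours. The evidence behind that schedule is limited and comes from stem cells in gels. Trout cells grow slowly, so I will keep counting until the controls have clearly multiplied.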